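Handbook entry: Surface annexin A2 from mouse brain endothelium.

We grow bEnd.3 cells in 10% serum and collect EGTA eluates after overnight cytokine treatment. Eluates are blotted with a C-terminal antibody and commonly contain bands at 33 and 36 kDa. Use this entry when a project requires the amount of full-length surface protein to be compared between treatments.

Most people first add aprotinin to stop plasmin. However, a chymotrypsin-like activity, probably from serum, can produce a nearly identical 33 kDa fragment, so cleavage continues.

1. Include both fresh 30 µM chymostatin and 0.66 µM α2-antiplasmin throughout treatment, because each leaves the other protease active.
2. Run untreated and single-inhibitor controls, because the evidence comes from only one endothelial line.
3. Resolve 30–36 kDa carefully, because a shifted or sharper fragment suggests remaining cleavage.
4. Quantify only when smaller bands are very faint, since clipping lowers the full-length signal.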